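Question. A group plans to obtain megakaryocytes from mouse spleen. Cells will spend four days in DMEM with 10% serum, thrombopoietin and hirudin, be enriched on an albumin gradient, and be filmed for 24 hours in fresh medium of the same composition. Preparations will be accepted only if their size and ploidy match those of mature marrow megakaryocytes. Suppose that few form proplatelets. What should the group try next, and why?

Model answer. Insufficient growth is the tempting explanation, but the size and ploidy requirements make it unlikely.

The weak point is that the environment stays constant while the cells' task changes. A stimulus that builds a cell through repeated cycles can become an obstacle when the next event is restricted to a single phase.

For megakaryocytes, the building is done by endomitosis, and the next event, proplatelet formation, occurs almost wholly in G1. Renewing the serum probably encourages further cycling. The count would then be too low as a measure of capacity, and the spleen might be wrongly dismissed as a poor source.

The group should try removing serum for the assay only. In mouse marrow and fetal liver cultures this can increase the proportion forming proplatelets within 24 hours, apparently through G1 arrest, and the marrow cells no longer require hirudin. Laboratories have had mixed results, and the extension to spleen is a hypothesis to be checked.

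Maturation should remain in serum, because earlier arrest could restrict polyploidization. Immediately after the gradient, the cells should be washed gently without serum and placed in warm, serum-free DMEM. At least three independent preparations should be split against complete medium, with thrombopoietin held constant and hirudin tested in spare serum-free wells. The score is 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Because death of round cells would inflate it, the group should accept a gain only if viability and absolute counts support it.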